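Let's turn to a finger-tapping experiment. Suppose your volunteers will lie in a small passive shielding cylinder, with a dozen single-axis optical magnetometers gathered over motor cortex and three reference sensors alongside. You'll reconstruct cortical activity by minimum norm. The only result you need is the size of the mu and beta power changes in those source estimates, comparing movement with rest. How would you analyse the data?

The standard route is filtering and reference regression, which can leave some uniform interference behind. That matters for the N20m on this equipment, where first-order homogeneous field correction generally improves signal-to-noise ratio despite roughly halving the sensor response.

But look at what you need: only the size of source-level mu and beta changes. The correction shrinks these at the sensors and leaves them apparently unchanged at the source. So filter, remove bad channels, regress out the references, epoch, estimate the sources and compare band power between movement and rest. You can reasonably leave the correction out.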